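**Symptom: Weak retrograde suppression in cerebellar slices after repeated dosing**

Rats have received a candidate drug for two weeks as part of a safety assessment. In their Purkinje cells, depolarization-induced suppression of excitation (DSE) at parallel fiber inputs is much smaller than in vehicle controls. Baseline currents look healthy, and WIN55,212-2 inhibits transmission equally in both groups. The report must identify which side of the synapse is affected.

**Possible cause:** Presynaptic CB1 may still be at fault. WIN has high efficacy and can retain its EC50 and maximum when endocannabinoid signaling has almost failed, probably because spare receptors cover the loss.

**Action:** Test 2-AG and the partial agonist THC before clearing the receptor. The first two steps matter most.

1. Build 2-AG curves in matched slices from both groups, which bypasses synthesis. Begin at 0.1–10 µM and extend until both curves plateau. Control EC50 is around 0.4 µM in culture, but slices often need more.
2. Apply THC, starting at 0.01–1 µM. It needs most of the receptors and reveals losses early. Stimulate at 0.1 Hz, since faster rates weaken its effect.
3. Run WIN at that rate for comparison.
4. Compute percent inhibition as 100 × (1 − drug amplitude/baseline amplitude). Compare EC50 and maximum from logistic fits. For responses too small to fit, use two-way ANOVA over shared concentrations.
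5. If 2-AG is weaker, retest a submaximal concentration after blocking breakdown with 1 µM JZL184. Longer DSE confirms the block. A remaining deficit argues against accelerated degradation.
6. Probe adenosine A1 receptors with the partial agonist capadenoson at 30 nM and the full agonist cyclopentyladenosine at 10 nM to see whether other Gi/o signaling is affected.

**Reading the outcome:** Weak 2-AG and THC responses indicate impaired CB1 signaling despite normal WIN responses. If all three are normal, pursue endocannabinoid supply. Report function rather than receptor number, because ligand-specific coupling changes are also possible.

**Cautions:** This approach rests on limited culture work, and findings vary between laboratories. Verify it by comparing all three agonists in your own slices. Examine inhibitory inputs separately, as they can carry more CB1 and may be spared.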